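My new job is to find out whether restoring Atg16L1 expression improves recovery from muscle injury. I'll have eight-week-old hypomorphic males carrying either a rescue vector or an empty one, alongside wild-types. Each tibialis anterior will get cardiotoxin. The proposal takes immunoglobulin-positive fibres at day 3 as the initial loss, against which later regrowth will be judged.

That baseline needs thought. Hypomorphs at day 3 have immunoglobulin in most fibres outside the lesion, whereas wild-types don't. Dystrophin is displaced there too, so it can't arbitrate. Yet three days later the region is clear of immunoglobulin and dystrophin lines the membrane again. I read that as likely survival, though I'm leaning on unmeasured images from separate animals. If rescue merely stopped the leak, I could wrongly credit it with saving fibres.

So I need two columns for all three groups. Damaged fibres amid infiltrate go under necrotic. Stained fibres of ordinary size and shape, with peripheral nuclei and no infiltrate nearby, go under leaky.

I also need day-6 mice and uninjured mutants. If the outer region holds full-sized, unstained fibres with peripheral nuclei and membrane dystrophin, I'll call it intact. Mutants can have small, centrally nucleated fibres without injury, so only a surplus, backed by embryonic myosin staining, will persuade me it was replaced.

I'll request both cohorts now and keep the leaky column out of initial loss unless they show replacement.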